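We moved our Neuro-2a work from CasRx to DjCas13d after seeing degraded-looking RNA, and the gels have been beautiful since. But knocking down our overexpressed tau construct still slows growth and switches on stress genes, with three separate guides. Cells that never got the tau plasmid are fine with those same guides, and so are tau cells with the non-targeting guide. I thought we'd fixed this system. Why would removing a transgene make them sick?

This is most likely still collateral cleavage. Gels mostly show rRNA, which CasRx cuts but DjCas13d can leave intact while disrupting many mRNAs. Cas13 cuts bystander RNAs once it binds its target, and an overexpressed transcript activates a lot of enzyme. Toxicity requiring both tau RNA and a matching guide fits well, while your controls argue against ordinary off-targets.

The quickest test is to target an irrelevant transcript, such as GFP, expressed from the same promoter in cells without tau. If they also get sick, losing tau isn't needed for the effect. In parallel, knock down tau to a similar extent with siRNA. Healthy cells there would exclude the less likely explanation, that they've come to depend on tau. Measure growth and your stress genes at 48 and 72 hours, and include untargeted mCherry as a collateral sensor. Read it by cytometry, since qPCR normalisation can hide losses when housekeeping transcripts fall too.

To fix it, lower tau expression first, using a weaker promoter or five- to tenfold less plasmid, topped up with empty vector. Then titrate DjCas13d down until you retain knockdown with normal growth and mCherry. Also try hfCas13d with your spacers in the CasRx scaffold, as it's probably cleaner on abundant targets. At similar knockdown, keep the enzyme that retains most mCherry relative to its own non-targeting control. Don't reject hfCas13d over fragments below 28S, since it can nick rRNA while disturbing far fewer genes. If you need high tau levels and hfCas13d hits the same limit, use siRNA or a Tet-off construct.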